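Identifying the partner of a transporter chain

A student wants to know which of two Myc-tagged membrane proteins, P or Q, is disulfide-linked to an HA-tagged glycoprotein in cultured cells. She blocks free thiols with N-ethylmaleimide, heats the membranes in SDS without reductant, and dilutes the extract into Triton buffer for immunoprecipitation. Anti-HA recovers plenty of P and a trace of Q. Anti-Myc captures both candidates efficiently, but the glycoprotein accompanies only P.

A co-immunoprecipitation reports a partnership only if the tag is reachable and the partners stay together during capture. In a folded membrane complex held by noncovalent contacts, neither condition is assured, which may explain why true subunits sometimes precipitate in one direction only. For such complexes, native co-migration leads the decision, with untagged cells to expose antibody background. A failed reverse pull-down excludes nothing, and a missing native band calls first for less detergent.

This student, however, heated her samples in SDS before capture. Unfolding exposes the tags, and the bond she is asking about is covalent, so detergent cannot strip the partner away. A disulfide-linked pair should be recoverable from either end. She can proceed with the ordinary reciprocal test.

1. Repeat both precipitations, blocking thiols as before so that new disulfides do not form in the extract.
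2. Process cells lacking the captured tag in parallel to measure what sticks to the beads.
3. Load about 1% of the input, 3–10% of the eluate to confirm capture, and the remainder to detect the partner.
4. Divide each sample between nonreducing and reducing SDS gels. A linked pair gives a shared, slower band carrying both tags, which separates into its chains on reduction.
5. Assign the partner that is recovered above background in both directions and shows this shift.

Her present results favor P. The trace of Q is probably background, which the bead control will test. Native gels and a detergent series would add nothing to this assignment, because noncovalent assemblies were deliberately destroyed. For the same reason, her conclusion says nothing about whether Q touches the transporter noncovalently in living cells.

Reports on the reliability of reciprocal recovery differ among laboratories, so she should verify it in her own system by confirming that both antibodies capture the same reducible band.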